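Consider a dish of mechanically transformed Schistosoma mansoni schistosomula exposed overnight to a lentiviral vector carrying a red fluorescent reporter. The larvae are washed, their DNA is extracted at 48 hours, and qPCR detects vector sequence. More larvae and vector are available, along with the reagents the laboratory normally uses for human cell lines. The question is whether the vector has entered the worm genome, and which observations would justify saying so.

Begin with the sources of template:

Signal = plasmid carryover + unintegrated vector DNA + integrated vector DNA.

An inhibitor reduces newly made or integrated DNA only if it reaches its target in active form. An unchanged signal therefore fits either failed transduction or failed drug action. In intact schistosomula, expect roughly unchanged signals even with integration. This includes nevirapine, so poor metabolic activation cannot be the whole explanation. The evidence comes from one laboratory, and the cause is unknown.

It follows that the control must disable the vector before it meets the worm. Divide DNase-treated vector into equal doses and heat one at 65°C for two hours. Contaminating DNA survives, but reverse transcription stops. Early and late cDNA near background at 24–48 hours in the heated group therefore ties the signal to intact particles.

Those particles could still deliver DNA that never integrates. Isolating the last term requires junction sequences containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Because artifacts can also join sequences, look for the long terminal repeat's terminal CA directly against host DNA. Such junctions, together with heat sensitivity, support transduction.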